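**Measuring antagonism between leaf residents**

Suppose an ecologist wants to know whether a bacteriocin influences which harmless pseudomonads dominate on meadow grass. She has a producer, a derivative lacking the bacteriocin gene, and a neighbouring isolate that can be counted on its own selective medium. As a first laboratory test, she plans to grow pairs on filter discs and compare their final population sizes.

The test should include a period of drying followed by renewed growth. Constantly moist culture can conceal competition, as it does between *Pseudomonas syringae* DC3000 and pv. lachrymans-8. In that pair, syringacin M suppresses the target on dried and regrown discs, with no such effect on undried ones. DNA-damaging treatments are an unreliable substitute, even though mitomycin C increases the bacteriocin's transcript. For grass isolates, the same behaviour is a possibility to be checked by running the treatments in parallel.

First, prepare two 1:1 mixtures at OD600 0.01, pairing the neighbour with either the producer or the deletion strain. Pipette 5 µL portions onto 6 mm discs on King's B plates bearing a 0.5% agar overlay with 1 mM CaCl₂. Calcium increases the activity of purified syringacin M, although a benefit on discs is unproven. Incubate for 16 hours at 28°C.

Next, remove half the discs of each mixture from the agar. Enclose them above saturated MgCl₂, at 32.5% relative humidity and room temperature, for 4 hours. Substantial death is normal, with only about one DC3000 cell in a hundred surviving. Place both dried and undried discs on fresh overlaid plates, and continue until 48 hours from spotting.

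Finally, count each strain selectively and verify comparable recovery of producer and mutant. The informative quantity is the difference in neighbour counts between mixtures given the same treatment. A decline from undried to dried discs alone may reflect nothing more than desiccation. Any suppression is likely to be partial.

Drying releases tagged syringacin M expressed from a plasmid, probably from dying cells, which makes poor release the likely obstacle in moist culture. The treatment could instead act chiefly by concentrating the protein or sensitising the target. The partners are therefore dried together, and the counts cannot identify the mechanism.

Where no treatment gives suppression, confirm sensitivity and assay cells and cell-free washes for the protein. Where undried discs suffice, use them. Where only dried discs reveal suppression, retain drying and regrowth for the rest of the project.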